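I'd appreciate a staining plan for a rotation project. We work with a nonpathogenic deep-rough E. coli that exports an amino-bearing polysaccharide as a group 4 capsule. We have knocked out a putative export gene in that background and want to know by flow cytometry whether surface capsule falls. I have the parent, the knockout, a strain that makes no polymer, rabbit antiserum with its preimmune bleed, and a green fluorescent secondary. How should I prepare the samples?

The standard approach is to wash and stain live cells, sparing the epitopes from aldehyde, but here it can make even your parent look nearly bare. The loosely held capsule probably detaches during handling, which would hide any effect of the knockout.

What matters most is that the cells meet dilute formalin before any wash or antibody. It probably cross-links the capsule through its amino groups, and polyclonal binding can survive that.

1. Dilute overnight cultures of all three strains to OD600 0.05. Harvest at 0.5, roughly 2.5 × 10^8 cells/mL.
2. Spin once, gently, and do not rinse.
3. Resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin, which is 50 µL of 37% formaldehyde stock per 10 mL. Exclude Tris, glycine and BSA, since they use up fixative.
4. Rotate overnight at room temperature.
5. Wash away the formalin and add antiserum for an hour at 4°C. Try 1:500 through 1:10,000, and choose the dilution that best separates the parent from the polymer-negative strain.
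6. Wash with PBS containing 1% BSA, and add secondary for an hour on ice.
7. Wash, post-fix for 20 minutes on ice in PBS with 4% formalin, and acquire. This step cannot replace the earlier fixation.
8. Subtract each sample's secondary-only mean from its stained mean, then compare knockout with parent.

The procedure rests on experience with just one polymer, so first stain several independent parent cultures both live and fixed. Include the negative strain and preimmune bleed in each treatment. Continue if fixation gives a higher, steadier signal with clean controls. A lower signal suggests epitope damage and calls for a shorter fixation.

Finally, an export mutant may hold polymer in its periplasm. Confirm that your fixed cells exclude an antibody against a periplasmic protein before calling the signal surface capsule.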